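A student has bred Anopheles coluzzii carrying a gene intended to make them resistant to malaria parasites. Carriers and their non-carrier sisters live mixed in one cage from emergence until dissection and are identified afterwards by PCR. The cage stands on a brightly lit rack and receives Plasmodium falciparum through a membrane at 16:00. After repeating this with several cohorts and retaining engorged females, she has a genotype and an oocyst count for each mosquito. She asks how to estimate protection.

Compare carriers directly with their sisters within each feed, using the usual models. The reason follows from how each count arises.

A female's expected burden depends on the culture, her surroundings and her genotype. On a logarithmic scale, write:

log(mean count) = feed effect + lighting effect + g × carrier,

where carrier is 1 or 0. Subtracting non-carriers from carriers leaves g plus any difference in their lighting effects.

That remainder would be a concern if the genotypes occupied differently lit rooms or shelves. Darkness around the meal increases oocyst prevalence and intensity, and neither a shared feeding hour nor selection for engorgement reliably removes this. These sisters, however, occupy the same cage throughout. The bright rack may lower infection overall, but both genotypes receive the same lighting, so subtraction leaves g alone.

Fit a negative binomial model with genotype fixed and feed random. The percentage reduction in intensity is 100 × (1 − exp(g)). Analyse infected versus uninfected females with a corresponding binomial model, and report the non-carriers' prevalence and mean count. Her design can stay as it is.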